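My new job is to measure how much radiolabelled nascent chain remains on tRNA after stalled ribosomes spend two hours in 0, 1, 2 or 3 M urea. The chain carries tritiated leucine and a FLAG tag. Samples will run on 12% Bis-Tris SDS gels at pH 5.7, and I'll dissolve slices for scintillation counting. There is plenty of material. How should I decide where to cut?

Cutting out an invisible band means borrowing its position from some other lane. That is safe only if the two lanes migrate alike, and boiling everything down to "same molecule, same SDS" ignores what each sample went through first. If treatment changes mobility, a fixed window turns movement into apparent loss.

The obvious guide would be the urea-free sample, with one straight cut across the gel. But peptidyl-tRNA can travel further after intermediate urea concentrations. I could leave counts just beneath the slice and conclude that urea strips the chain from its tRNA. This is known for only one protein, and the mechanism is unknown, so I can't calculate an allowance for it.

I'll map the positions first, by running the full series under the same gel conditions and blotting for FLAG. Beside each sample goes a portion digested with RNase A after the incubation. The urea shift depends on the attached tRNA, so those portions should line up at the free-chain position. If they do, a lowered band in the undigested lane is no evidence of a shortened or unfolded protein. If they don't, I'll check digestion, proteolysis and gel distortion before continuing.

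For counting, I'll use that map to cut each lane separately, with neighbouring slices above and below to confirm that I have the whole peak. The free-chain region gets its own vial.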